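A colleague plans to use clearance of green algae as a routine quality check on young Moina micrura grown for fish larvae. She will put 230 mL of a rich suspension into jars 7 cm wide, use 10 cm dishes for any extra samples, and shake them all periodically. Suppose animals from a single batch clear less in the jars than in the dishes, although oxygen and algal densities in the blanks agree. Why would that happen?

That is how Moina respond to vessel shape. Her water would stand about 6 cm deep in the jars and 3 cm in the dishes. In the taller, narrower column they rest more, swim more slowly and clear less, even when oxygen and blanks match. A sound batch could fail her check because of its container.

The mechanism is unsettled. The animals may spend more effort swimming against gravity and so meet less food. Another idea, as yet untested, is that shaking lifts algae less well in the jars. She should keep the food suspended without counting on that to close the gap.

If she needs both containers, she should set a tolerable difference and run them together, with six grazed vessels and six blanks each, matching animals, stocking density, food, light and mixing. That measures the gap without explaining it. They are interchangeable only if its confidence interval lies within her tolerance.

For a routine check, I recommend dropping the dishes and testing every batch in the same jars, with a fixed fill and shaking schedule.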